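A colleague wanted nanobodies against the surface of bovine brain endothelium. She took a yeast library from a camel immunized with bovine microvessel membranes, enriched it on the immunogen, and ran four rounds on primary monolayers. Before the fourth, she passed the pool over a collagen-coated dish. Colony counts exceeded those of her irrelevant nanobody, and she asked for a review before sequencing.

Microvessel membranes and cultured monolayers can both contain extracellular matrix, so her colonies could mostly be matrix binders. Her control cannot distinguish them, and the late collagen step probably removed few. She should restart from the immunogen-enriched pool, absorbing it on decellularized matrix from her own endothelial cultures before every round, the first included. Only unbound yeast should reach the cells. She should compare the fractions recovered from cells and matrix, sequencing once cell recovery clearly exceeds matrix and control recovery. Because supporting evidence is sparse, individual clones need checking on both substrates.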